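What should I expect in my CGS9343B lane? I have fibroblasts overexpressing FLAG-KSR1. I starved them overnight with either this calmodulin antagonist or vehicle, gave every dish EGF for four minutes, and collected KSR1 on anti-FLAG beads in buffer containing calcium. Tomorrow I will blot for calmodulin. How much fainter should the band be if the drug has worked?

Best answer: Expect it to be stronger. EGF rapidly releases calmodulin from KSR1, and CGS9343B prevents that release without altering resting binding. The difference can survive hours on beads.

Your two lanes cannot separate blocked release from higher starting binding. First run an EGF time course without drug. Then compare vehicle and drug, each with and without EGF, in three independent experiments. Divide calmodulin by precipitated KSR1, set resting vehicle to 1, and subtract resting from stimulated. About −1 means complete release, and about 0 means it was blocked. The evidence is narrow, so try an unrelated antagonist too.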